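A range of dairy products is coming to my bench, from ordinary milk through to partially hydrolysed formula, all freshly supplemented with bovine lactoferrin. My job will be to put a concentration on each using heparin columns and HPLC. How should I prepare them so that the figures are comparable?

I should measure each product's spike recovery first, in triplicate, using two warm extractions in 200 mM phosphate, pH 8. One round handles milk and yogurt but misses about half the addition in some partially hydrolysed formulas, unnoticed by external standards. Labs' results differ, so I need my own: spiked minus unspiked, divided by added.

Products giving 90–110% keep that preparation. For anything lower, I'll largely prevent the loss by using 200 mM phosphate at pH 6 with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20.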